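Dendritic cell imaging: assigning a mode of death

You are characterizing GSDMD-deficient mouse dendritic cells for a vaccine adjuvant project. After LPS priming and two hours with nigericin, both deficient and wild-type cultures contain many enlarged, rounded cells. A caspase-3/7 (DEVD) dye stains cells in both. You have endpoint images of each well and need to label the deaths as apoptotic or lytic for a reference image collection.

Likely cause: The stimulus may be shaping the cells. In macrophages lacking GSDMD, nigericin can cause necrotic-looking swelling although apoptotic caspases are active. An osmotic action is suspected but unproven. Endpoint DEVD staining cannot resolve the matter, because it also appears in pyroptosis.

Main fix: Reacquire the images as a time course using 5 mM ATP, and establish whether caspase activity precedes membrane failure.

Check first: This advice rests on limited macrophage evidence, and other groups have had mixed results. Test ATP and nigericin in parallel on your dendritic cells. Strong caspase-3 and caspase-8 cleavage in swollen, nigericin-treated cultures suggests that appearance is misleading you. A lower nigericin dose would need its own test.

Procedure:

1. Give both genotypes 100 ng/mL LPS for three hours. The wild type supplies your standard for lysis.
2. Prepare an additional ATP control with NLRP3 blocked or deleted, since some early shape changes may not require the inflammasome.
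3. Introduce the DEVD dye and 0.1 µg/mL propidium iodide (PI) one hour into priming.
4. Capture a baseline when priming ends. Apply ATP, begin imaging at once, and repeat every few minutes. Keep some wells going beyond two hours to see secondary necrosis.
5. Subtract DEVD onset time from PI onset time for every cell. Treat differences within the wild-type spread as simultaneous, as no fixed cutoff has been validated.
6. Label cells apoptotic when they shrink and fragment with DEVD clearly first, even if they eventually leak. Label them primarily lytic when they swell and both signals arrive together. Mark contradictory cases ambiguous, and ignore blebbing that subsides.
7. Plot positive counts relative to a detergent-permeabilized well of matching genotype and density. As a guide from macrophages, expect DEVD to lead by roughly an hour in deficient cultures and to rise with PI in wild-type cultures.

If still unclear: Slow dye entry into intact cells can make caspase activation seem late. Look for annexin V-positive cells that still exclude PI.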